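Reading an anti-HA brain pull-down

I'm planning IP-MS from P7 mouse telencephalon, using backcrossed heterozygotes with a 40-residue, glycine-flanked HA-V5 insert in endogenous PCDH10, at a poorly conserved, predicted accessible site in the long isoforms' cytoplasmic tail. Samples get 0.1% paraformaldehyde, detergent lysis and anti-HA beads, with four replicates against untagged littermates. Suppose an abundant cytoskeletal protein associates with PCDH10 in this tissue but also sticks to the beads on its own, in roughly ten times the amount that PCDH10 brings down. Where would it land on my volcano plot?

I picture this cytoskeletal protein in the P7 brain, where a small share of it sits with PCDH10 and most is busy elsewhere. Light fixation helps hold that share in place through lysis. During the bead incubation, some molecules arrive attached to tagged PCDH10, while ten times as many stick directly. In the untagged littermate, the direct sticking happens just the same. Once digested, the peptides carry no record of how they arrived, so I am comparing eleven units with ten.

I do wonder whether the tagged PCDH10 lives a normal life beforehand, since an insert could impair its production or hasten its degradation. But a flexible insert at a poorly conserved, accessible site in the tail is unlikely to disturb folding or membrane insertion, and expression remains under endogenous control. A blot comparing total PCDH10 between genotypes would check this. More importantly, the specific contribution would need to rise tenfold to produce even twofold enrichment. Halving it would merely move the ratio from 1.1 to 1.05, so a plausible tag effect doesn't change the prediction.

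Could such an abundant protein be measured precisely enough to stand out anyway? With roughly 15 to 20% variation between pull-downs and four replicates per group, the standard error of the difference is about 10 to 14%, as large as the effect itself. Unusually tight replicates might lift it vertically, but wouldn't move it to the right.

I expect it near the bottom centre of the volcano, at a log2 fold change of about +0.14, probably nonsignificant and well inside any usual enrichment cutoff. It would be intense in both groups and look like background despite being a real partner. Its position therefore couldn't exclude an association, and testing that would need much lower bead binding or an independent method such as proximity ligation.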